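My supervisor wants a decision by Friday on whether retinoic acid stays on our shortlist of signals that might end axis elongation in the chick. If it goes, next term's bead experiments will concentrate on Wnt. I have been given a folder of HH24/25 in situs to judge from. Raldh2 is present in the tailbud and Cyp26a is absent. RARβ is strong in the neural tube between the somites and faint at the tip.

Crossing retinoic acid off would mistake an insensitive reporter for an inactive pathway, and could misdirect a whole term. RARβ underreports in the late chick tailbud. The strong neural tube tells me the hybridisation succeeded, but says nothing about sensitivity at the tip, where I have a source and no Cyp26a sink.

The decision needs Crabp2, a target with DR1/DR2 elements in place of RARβ's DR5. I'll request antisense staining of HH24 siblings and inspect sections for signal in the mesoderm progenitors and the neural part of the chordoneural hinge.

Because the evidence for this marker is only qualitative, I also want our own test of dependence. We should grow HH19-22 tailbuds for 24 hours in vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to block synthesis, then stain them in one run. If inhibition lowers Crabp2, the pathway is active there, and its domain tells us where to put beads. Whether it stops elongation will still require measuring growth.

On Friday I'll recommend keeping it listed until those stains are done.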